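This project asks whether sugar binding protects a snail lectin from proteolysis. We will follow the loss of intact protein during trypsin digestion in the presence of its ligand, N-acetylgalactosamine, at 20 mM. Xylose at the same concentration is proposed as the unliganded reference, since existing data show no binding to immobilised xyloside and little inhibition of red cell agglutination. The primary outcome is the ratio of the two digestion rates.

The reference will be validated in solution before any rate ratio is calculated. Both existing assays would miss a separate site that buries xylose's anomeric hydroxyl, because tethering blocks entry and occupation need not displace red cells. Our comparison could therefore involve two bound states and conceal real protection.

1. Isothermal titration calorimetry will cover the known ligand, xylose and two alternative controls. Runs will start with 50 µM lectin and twenty 2 µL injections of 20–50 mM sugar in matched buffer, adjusted to finish severalfold above Kd.
2. Dilution heats will be subtracted. Where n[protein]/Kd is below about 1, the stoichiometry n will be fixed at several plausible values to check that Kd holds steady. Flat titrations will be repeated at a different temperature.
3. The reference will be selected for minimal occupancy, calculated as 20/(Kd + 20) with Kd in mM. Even a Kd of 80 mM leaves a fifth of sites filled.

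Digestion will also be measured in buffer alone. If every candidate binds appreciably, none will be described as unliganded.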